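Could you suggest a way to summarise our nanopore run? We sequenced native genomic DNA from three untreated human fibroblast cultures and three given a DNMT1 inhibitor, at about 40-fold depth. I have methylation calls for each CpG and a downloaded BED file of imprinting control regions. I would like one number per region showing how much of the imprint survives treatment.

Check the BED coordinates first. Published intervals can split or truncate an imprinted region, so a simple intersection may discard most of its signal. Plot every covered CpG at each locus, including gaps between entries and 1–2 kb on either side. Look for runs near 50% in untreated cultures that fall consistently after treatment. Join entries bridged by such runs, and move edges outward until the pattern or coverage stops. Average the same CpGs in all six cultures, report scores for both sets of coordinates, and confirm important changes with haplotype-phased reads.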